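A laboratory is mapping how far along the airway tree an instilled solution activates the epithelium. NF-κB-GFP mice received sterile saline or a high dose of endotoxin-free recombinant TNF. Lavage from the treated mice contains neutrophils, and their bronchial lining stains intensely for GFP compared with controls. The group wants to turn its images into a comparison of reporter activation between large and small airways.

Write a cell's measured intensity as I = B + kA, where B is background, A is accumulated reporter and k is detection gain. The cell scores positive above a threshold T, which requires A > (T − B)/k.

Mild sterile stimuli may leave all cells below this limit despite inflammation, making qPCR of purified populations necessary. Here, intense staining in the treated epithelium shows that TNF clears the limit, so ordinary scoring applies.

Set T from saline sections, calculate positive epithelial cells divided by total epithelial cells for each airway size, and compare these fractions within mice.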